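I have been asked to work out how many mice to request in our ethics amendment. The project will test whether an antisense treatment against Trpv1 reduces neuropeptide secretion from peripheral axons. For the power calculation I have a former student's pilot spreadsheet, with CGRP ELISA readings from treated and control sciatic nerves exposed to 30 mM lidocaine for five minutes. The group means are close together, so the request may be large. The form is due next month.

First I need a fresh pilot at 10 mM lidocaine, where full TRPV1 loss removes around nine tenths of release. At 30 mM, control secretion shrinks and channel-independent secretion, partly driven by internal calcium stores, fills the gap. Powering on that spreadsheet could mean requesting many mice to chase a difference the stimulus has erased.

I will give each nerve one five-minute exposure, subtract its preceding baseline and take my variance from those values. Since knockdown may be incomplete, I will size the groups for the smallest partial reduction we care about.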